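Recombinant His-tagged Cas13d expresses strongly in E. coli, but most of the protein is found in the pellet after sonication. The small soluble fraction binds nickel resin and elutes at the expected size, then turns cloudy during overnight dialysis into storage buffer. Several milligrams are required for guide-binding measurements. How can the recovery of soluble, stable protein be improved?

Slow down expression and keep the salt high, since you probably have both misfolding in the cells and aggregation during dialysis.

- Induce at OD600 0.6 with 0.1 to 0.2 mM IPTG overnight at 16 to 18 °C. If solubility stays poor, use a cleavable His-MBP or His-SUMO fusion.
- Lyse cold in 50 mM HEPES pH 7.5, 0.5 to 1 M NaCl, 10% glycerol and 1 mM TCEP.
- Replace dialysis with prompt desalting or size exclusion into that buffer with 500 mM NaCl. Adding 1 mM EDTA to the eluate captures leached nickel.
- If A260/A280 exceeds about 0.7, remove bound nucleic acid on heparin, as it will distort binding measurements.

Flash-freeze aliquots at 1 to 2 mg/mL. If clouding persists, screen salt, pH and arginine overnight before scaling up.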